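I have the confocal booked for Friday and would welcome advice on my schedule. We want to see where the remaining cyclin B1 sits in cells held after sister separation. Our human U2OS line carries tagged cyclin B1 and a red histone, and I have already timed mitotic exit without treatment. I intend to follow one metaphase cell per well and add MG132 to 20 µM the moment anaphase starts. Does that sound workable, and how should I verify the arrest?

Yes, go ahead with that schedule. Adding drug at onset fails when cells respond so slowly that cyclin B is gone before the proteasome is blocked. That is the difficulty in Drosophila S2 cells, where you would treat many metaphase cells in advance and retain those separating about 30–60 minutes later. You have U2OS cells, which respond fast enough at 20 µM for you to use separation as your cue.

Here is how I would run Friday.

1. Prepare the MG132 in warm medium before choosing a cell, so that you can deliver and mix it without delay.
2. Find a metaphase cell in an untreated well and record both channels for a baseline. Watch the chromosomes frequently enough to catch their first movement apart.
3. Add the drug to a final 20 µM as soon as they separate. Being 1–2 minutes early is fine, but being 1–2 minutes late will miss the arrest. Note both the onset and addition times.
4. Leave the drug on and keep filming. Look for chromatids that stay separated and condensed, with no new nuclei, long past your untreated exit time. Tagged cyclin B1 should remain detectable.
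5. In a few wells, add RO-3306 to 10 µM after 30–60 minutes of arrest. Almost immediate exit supports the conclusion that Cdk1 activity was holding the cells.
6. Use a fresh well for each attempt, since neighbouring cells have already been exposed.

When you analyse the data, play each movie from the beginning. Held cells often drift back into a metaphase-like arrangement, and each chromatid mass can build its own spindle, so a late frame can mislead you. Measure any midzone signal before those changes. Describe the localisation as belonging to an anaphase-like state with continuing Cdk1 activity, and present untreated anaphases beside it.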